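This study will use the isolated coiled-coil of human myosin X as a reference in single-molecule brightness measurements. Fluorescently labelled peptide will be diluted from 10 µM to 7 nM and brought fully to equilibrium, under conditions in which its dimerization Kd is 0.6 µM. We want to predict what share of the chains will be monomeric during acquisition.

We will use the standard monomer–dimer equilibrium. With total chain concentration C, free monomer M and dimer D, the relations are Kd = M²/D and C = M + 2D. These give:

M = [√(Kd² + 8 × Kd × C) − Kd]/4

For Kd = 600 nM and C = 7 nM, M is about 6.84 nM and D about 0.08 nM. Roughly 98% of chains will therefore be monomeric, with 2% in dimers.

This calculation would mislead if used to rule out motility by freshly diluted full-length myosin X, which does make processive runs at 7 nM. Here, however, the sample is the very fragment that the Kd describes, and the question concerns only its composition at equilibrium. That composition is independent of the starting stock and of how quickly dimers dissociate, so no correction for dilution history is needed.

We will subtract background and account for labelling efficiency when converting brightness to chain number. The reference will be analysed as 98% monomeric by chain.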